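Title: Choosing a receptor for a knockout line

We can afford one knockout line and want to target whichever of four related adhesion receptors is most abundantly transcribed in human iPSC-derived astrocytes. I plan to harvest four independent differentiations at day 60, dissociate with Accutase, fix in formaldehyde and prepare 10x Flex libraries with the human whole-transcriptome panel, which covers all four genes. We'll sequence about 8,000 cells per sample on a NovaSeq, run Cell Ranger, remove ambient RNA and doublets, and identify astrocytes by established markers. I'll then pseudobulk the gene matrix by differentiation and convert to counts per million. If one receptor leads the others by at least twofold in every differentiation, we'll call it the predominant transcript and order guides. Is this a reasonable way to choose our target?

Your decision rests on comparing different genes within a sample, so the question is whether each step treats the four transcripts equally. Accutase can clip adhesion receptors from the cell surface, but you are measuring RNA, and a short dissociation followed by prompt fixation is unlikely to reorder established transcript levels. It may shear off processes containing localised messages, though I would expect that to be a smaller effect. Ambient RNA and contaminating cell types are reasonably handled by your filtering and marker selection.

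The detection chemistry is more troublesome. Flex counts probe pairs that have hybridised and been ligated on fixed RNA. The yield for each gene therefore depends on how many pairs target it, how well they bind and ligate, and whether the expressed isoforms contain their sites. Formaldehyde also crosslinks RNA to proteins, which can leave some sites less accessible than others. Having all four genes on the panel means they can be detected, but does not mean they are detected with equal efficiency. Differences of twofold or more are plausible from the probes alone.

These biases largely cancel when you compare one gene across conditions, but they remain when you compare one gene with another. Counts per million divides all four by the same total, leaving their ratios untouched, and dividing by probe number would correct only part of the problem. Agreement across differentiations offers little protection, because the same probes would produce the same distortion each time. A receptor could pass your rule in all four without being the most abundant.

I would make one change before ordering guides: base the ranking on reverse-transcription digital PCR of unfixed day 60 astrocytes, sorted if the cultures are mixed, using validated, paralogue-specific assays against exons shared by each gene's isoforms. Apply your twofold rule to those measurements. I am confident that Flex alone carries a real risk of selecting the wrong receptor, although a very large lead would probably hold up.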